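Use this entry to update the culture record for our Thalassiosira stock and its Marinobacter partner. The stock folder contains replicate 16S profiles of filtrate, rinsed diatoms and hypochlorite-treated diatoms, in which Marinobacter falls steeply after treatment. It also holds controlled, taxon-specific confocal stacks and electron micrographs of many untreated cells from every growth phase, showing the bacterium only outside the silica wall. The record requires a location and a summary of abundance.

Depletion leaves location open when a taxon has never been imaged, because an internal resident might lose DNA to bleach or have a plentiful stage outside its host. Here, microscopy throughout growth already places the bacterium outside, so the usual surface interpretation applies.

1. Match the sequence and stock identifiers to the folder, so that the record describes the right partnership.
2. Remove chloroplast and mitochondrial reads and check the blanks, because host DNA and contaminants distort bacterial percentages.
3. Divide Marinobacter reads by total bacterial reads in each sample and multiply by 100, because libraries differ in size. Give the mean and range for each fraction.
4. Compare rinsed cells with filtrate to show how strongly the bacterium is represented on the diatoms relative to the medium.
5. Enter "surface-attached, depleted by hypochlorite" and cite the image files, because they establish the location with which the sequencing agrees.
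6. Note the culture age and wash conditions, since both can affect later comparisons. No further localization work is needed.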